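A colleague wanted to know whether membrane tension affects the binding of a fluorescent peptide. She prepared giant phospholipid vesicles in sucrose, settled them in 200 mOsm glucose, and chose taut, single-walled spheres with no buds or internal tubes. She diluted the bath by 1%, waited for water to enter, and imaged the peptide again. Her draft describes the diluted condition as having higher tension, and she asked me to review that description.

Her description is reasonable, and she can proceed.

I would have objected if these were leukocytes. Their surface folds can apparently open at almost constant tension, so even a doubling of volume may leave tether force unchanged. In such cells, neither swelling nor a response to it shows that tension rose. Reports differ between laboratories, and anyone using cells should check by pulling tethers before and after dilution.

She, however, selected taut spheres without buds or tubes. A sphere already has the smallest possible area for its volume, and hers have no stored membrane to draw on. Incoming water must stretch the bilayer. I recommended finishing the analysis in the ordinary way.

1. Estimate the volume change. Giant vesicles come close to osmotic balance, so a 1% dilution adds about 1% to their volume.

2. Convert this to area using A/A₀ = (V/V₀)^(2/3). The increase is about 0.7%.

3. Multiply that strain by the stretching modulus, roughly 240 mN/m for common fluid phospholipids. The expected rise is around 1.5 mN/m. Treat it as an upper estimate, because any remaining thermal undulations absorb some of the strain.

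4. Keep the chamber covered, since evaporation could cancel such a small dilution. Use an enclosed dye to identify vesicles that leak, because pores let tension relax.

5. Run a sham addition of isotonic glucose, and keep the peptide concentration equal in all conditions.

6. If the paper needs a measured tension, pull tethers from the same vesicles before and after dilution. Convert force F using T = F²/(8π²κ), where κ is bending rigidity.

She can then compare peptide fluorescence on the intact vesicles as planned. Her methods section should state how she chose them, because their starting shape is what justifies the words "higher tension."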